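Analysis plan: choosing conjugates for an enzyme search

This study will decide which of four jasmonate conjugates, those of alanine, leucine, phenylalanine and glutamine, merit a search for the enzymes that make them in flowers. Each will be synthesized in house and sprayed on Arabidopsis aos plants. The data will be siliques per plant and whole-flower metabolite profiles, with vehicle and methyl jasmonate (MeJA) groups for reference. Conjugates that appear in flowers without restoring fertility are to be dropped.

Applied as written, that rule would discard the active hormone itself. Sprayed homemade JA-Ile leaves aos essentially sterile while it and its metabolites are present in flowers, and sprayed MeJA rescues reliably. The design will therefore include JA-Ile, delivered by the same route and in the same vehicle, dose and schedule as the candidates.

The first analysis will compare silique counts for JA-Ile with those for vehicle and for separately housed MeJA plants. Candidate failures will be interpreted only if JA-Ile rescues reproducibly. Rescue by MeJA alone will not meet this condition.

Metabolite profiles will be descriptive, since they cannot reveal which cells a compound reached or when. Spraying the glutamine conjugate can give aos flowers a roughly wild-type JA-Ile signal without any siliques.

Candidates that reproducibly rescue will advance as treatments that restore fertility, with no claim that they are the ligand, because aos can make JA-Ile from supplied jasmonates. If the JA-Ile condition is unmet, the others will be reported as inconclusive and will remain eligible for the enzyme search.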